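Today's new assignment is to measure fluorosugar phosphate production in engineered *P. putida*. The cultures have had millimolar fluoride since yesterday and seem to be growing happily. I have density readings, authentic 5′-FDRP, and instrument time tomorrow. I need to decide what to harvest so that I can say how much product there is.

The standard routine keeps the cells and pours off the broth, which here would probably send most of my product down the drain. Charge holds 5′-FDRP in only while membranes are sound, and healthy growth can conceal cells made leaky by fluoride. I will therefore treat the broth as my main sample, calibrating below one micromolar. I will measure wash and pellet too, correct each for recovery, and sum the amounts per volume of culture. That also checks my expectation, which has slim support, though it cannot separate leakage from export.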